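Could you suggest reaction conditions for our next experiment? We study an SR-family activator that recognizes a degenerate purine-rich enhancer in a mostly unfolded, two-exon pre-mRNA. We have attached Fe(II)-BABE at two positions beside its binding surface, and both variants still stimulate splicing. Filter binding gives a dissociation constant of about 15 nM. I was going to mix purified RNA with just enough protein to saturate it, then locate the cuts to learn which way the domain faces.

I would change two things: include 9% (v/v) splicing-competent nuclear extract, and supply about ten conjugate molecules per RNA. On a bare transcript, your activator can occupy many incidental sites whose cleavage obscures the enhancer. Extract proteins probably compete there, which can more than repay the radicals lost to scavenging. A dose that saturates pure RNA may then be insufficient.

1. Combine 0.1 µM snap-cooled transcript with the extract, 1 mM ATP and 20 mM creatine phosphate in 20 mM HEPES-KOH (pH 7.4), 100 mM KCl and 2.5 mM MgCl₂.
2. Bind each variant at 0.9 and 1.2 µM for 40 minutes at 30°C, then chill.
3. Give 10 minutes on ice with fresh ascorbic acid (5 mM) and H₂O₂ (0.025%). Stop, recover the RNA and extend your primer.
4. Scale lanes by unchanging bands and divide by mock-conjugated cysteine-free protein in identical extract. Infer orientation from cuts enhanced at least twofold that vanish with an enhancer mutation.

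The benefit has not been quantified, so include extract-free tubes and let reproducible enhancement decide.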